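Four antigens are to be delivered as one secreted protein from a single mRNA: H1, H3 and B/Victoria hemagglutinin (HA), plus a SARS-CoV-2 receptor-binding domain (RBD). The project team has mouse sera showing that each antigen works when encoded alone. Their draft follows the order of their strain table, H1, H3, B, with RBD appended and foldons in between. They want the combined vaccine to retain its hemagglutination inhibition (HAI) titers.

**1. The usual approach treats antigens as interchangeable modules, which overlooks their sensitivity to position. What does that put at risk here?**

It chiefly risks the B response. B HA can be a good immunogen alone and a poor one behind another antigen, even with foldons on both sides and long linkers. A domain placed ahead of B can also lower titers against the HA that follows B. One possible reason is that B HA needs a free, correctly processed N-terminus, although this has not been tested.

**2. How should the team build the chain?**

They should settle the order first, using signal peptide, B, H3, H1, RBD. The influenza A HAs can work downstream, and additional antigens belong at the C-terminus. Any second B HA should head its own chain with an A HA behind it.

Next, they should use whole HA ectodomains and place a foldon flanked by glycine-rich linkers at each junction. Having three foldons is no reason to delete any. A linker of about 37 residues after each foldon is a reasonable starting point, but linker length and membrane anchoring are secondary to getting B first.

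**3. How will they know whether it worked?**

They should verify secretion of the full-length protein, then immunize mice with either the fusion or the separately encoded antigens on one schedule. They need RBD-binding IgG measurements and HAI for every strain, since a loss may turn up anywhere along the chain.

For each strain, they calculate d = mean log2 fusion titer − mean log2 control titer. The geometric mean titer ratio is 2^d, so d = −1 would mean a halved titer. They should convert the confidence limits of d in the same way. An antigen that costs potency when fused can go on a second, co-formulated mRNA.

This check matters because the evidence covers only mice and one B/Victoria strain, and it predicts no particular fold change.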